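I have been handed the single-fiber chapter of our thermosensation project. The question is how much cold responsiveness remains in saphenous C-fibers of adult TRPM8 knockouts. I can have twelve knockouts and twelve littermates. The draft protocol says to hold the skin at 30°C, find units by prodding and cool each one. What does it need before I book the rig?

Prodding can miss mechanosensitive fibers that fire roughly triple the ordinary number of cold spikes, so I need a second way of finding them. At 33–35°C, I will search each filament both mechanically and with an ice cube held just clear of the corium. I will ring each briskly firing spot, confirm one unit, cool it to about 7°C over 60 seconds and check its mechanical response. I am looking for onset near 32°C, with only about a quarter of the spikes after second 15.

Our 30°C bath could be adapting these fibers in advance. I will cool each from 34°C and 30°C in counterbalanced order. Equally strong responses would turn me away from that idea and toward simple rarity. Losing the response from 30°C would make me redo any prevalence sample collected there.

My percentages will come from prodded units alone, though they may be underestimates, and ice-positive filaments get their own tally. About 100 filaments without an extra fiber would persuade me that prodding is likely enough for mechanosensitive units at that baseline. If extras appear, I will try both searches, warm, in both genotypes.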